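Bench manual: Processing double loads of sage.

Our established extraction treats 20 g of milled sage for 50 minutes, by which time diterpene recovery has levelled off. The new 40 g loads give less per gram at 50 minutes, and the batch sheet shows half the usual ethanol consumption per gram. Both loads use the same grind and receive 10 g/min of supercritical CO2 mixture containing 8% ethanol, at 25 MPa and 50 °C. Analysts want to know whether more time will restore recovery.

The fluid still contains 8% ethanol at the same pressure and temperature. Its strength is unchanged, and each gram of sage has simply received less of it, so ordinary scaling of time applies.

1. Confirm those settings in the run log. A lower ethanol percentage or otherwise weaker fluid can lower the plateau, leaving little for extra time to recover, or it can keep extracting and nearly close the gap. Results differ among laboratories, so such a change calls for measuring that fluid's own curve and plateau. A larger load alone does not.
2. Calculate the established solvent-to-feed ratio, because this is the quantity to preserve. Flow × time / plant mass gives 10 × 50 / 20 = 25 g/g.
3. Run the double load for 25 × 40 / 10 = 100 minutes, so that each gram receives its usual share.
4. Pack the bed evenly, because channels let fluid bypass the sage.
5. Assay the first extended batch to verify the scaling. Expect roughly the established yield per gram.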